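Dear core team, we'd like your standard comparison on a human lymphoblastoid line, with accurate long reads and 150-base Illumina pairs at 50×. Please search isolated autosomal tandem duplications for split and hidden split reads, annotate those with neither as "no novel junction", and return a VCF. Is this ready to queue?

Thanks. One annotation turns "not seen" into "not there", and detection methods rarely recover all sequences equally. Species-specific malaria probes, for instance, can overlook parasites that a genus-wide probe reveals, possibly because RNA folding blocks access.

Your short reads can likewise overlook junctions visible in the long reads, making that label wrong roughly three times in four. Those junctions are distinguishable, but probably sequence poorly.

Before queuing, let's add two measurements on accurate long-read allele assemblies with 2 kb flanks. We'll calculate the proportion of 150-base junction windows that fit better when the reference includes the duplication, and count flawless reads crossing each junction. We'll annotate proportions below 0.3 as "uninformative", and those reaching 0.5 with fewer than five reads as "suspected poor sequencing".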